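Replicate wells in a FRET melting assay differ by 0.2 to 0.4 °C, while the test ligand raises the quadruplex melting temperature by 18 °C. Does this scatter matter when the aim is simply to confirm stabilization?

No. Scatter of 0.2 to 0.4 °C is normal for FRET melting, and an 18 °C shift is at least 45 times larger, so stabilization is clear.

Report the mean shift and its standard deviation, along with the ligand and oligonucleotide concentrations and the buffer's potassium or sodium content, since the size of the shift depends on these.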